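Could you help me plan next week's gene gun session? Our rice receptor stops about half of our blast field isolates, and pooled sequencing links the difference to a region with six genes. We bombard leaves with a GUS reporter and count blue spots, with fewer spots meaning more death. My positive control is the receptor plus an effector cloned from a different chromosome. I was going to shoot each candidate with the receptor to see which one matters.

Put your control effector into a second set of candidate shots that same day. If all isolates carry it, your region may encode a suppressor, and your planned shots would give it nothing to inhibit.

Take each gene from both stopped and colonising isolates. Shoot receptor only, receptor plus effector, receptor plus each allele, and all three together. Equalise DNA with neutral plasmid, hold the effector dose steady, and include receptor-free shots. Look for spots returning in the triple mixture only with the colonising allele, while baseline counts stay level. Your original pairs still cover direct recognition.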